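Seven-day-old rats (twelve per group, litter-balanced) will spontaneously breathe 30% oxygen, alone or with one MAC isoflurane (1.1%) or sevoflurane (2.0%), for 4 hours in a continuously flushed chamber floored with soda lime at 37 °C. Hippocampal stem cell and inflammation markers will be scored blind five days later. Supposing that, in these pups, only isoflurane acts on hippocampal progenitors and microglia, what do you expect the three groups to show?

The first thing I would check is where your doses come from. Values of 1.1% isoflurane and 2.0% sevoflurane are close to adult MAC, and using them assumes adult sensitivity. Seven-day-old rats need considerably more, so both are roughly half a MAC at the outset, although the requirement falls during a long exposure. The two arms remain reasonably matched, but I would report the concentrations without calling them one MAC.

That matters for the more serious concern. Unventilated anaesthesia relies on robust respiratory drive and circulation, whereas pups have immature respiratory control and compliant chests. Four hours of deep anaesthesia can cause enough carbon dioxide retention, acidosis and hypotension to injure the hippocampus, making even an otherwise inactive agent look harmful. To change your result, however, the disturbance must leave a mark five days later. At these lighter doses, with warmth, 30% oxygen and continuous flushing, I would expect modest hypercapnia, probably short of that level. Soda lime cannot correct hypoventilation, so end-of-exposure blood gases in spare pups would be useful.

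The soda lime can also degrade these agents, particularly when dry, producing carbon monoxide from isoflurane or compound A from sevoflurane. Fresh, moist absorbent and continuous flow should keep both low, and a perforated floor will keep the pups off the caustic granules.

On your supposition, I expect the isoflurane group to stand apart, most plausibly with lower progenitor and proliferation markers and higher microglial activation and inflammatory markers. The sevoflurane group should be close to the oxygen controls, which share the same separation from the dam and chamber conditions. That would describe these concentrations, without establishing that sevoflurane is harmless at a true neonatal MAC.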